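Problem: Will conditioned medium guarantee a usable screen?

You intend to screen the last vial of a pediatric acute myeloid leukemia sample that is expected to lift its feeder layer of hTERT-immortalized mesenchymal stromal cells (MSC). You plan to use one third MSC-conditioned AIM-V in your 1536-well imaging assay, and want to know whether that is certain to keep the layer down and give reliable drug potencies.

Use the conditioned medium, and still inspect the cocultures. It markedly reduces detachment, but an occasional sample detaches strongly even so.

Start three days ahead. Wash separate, 70% confluent MSC dishes with PBS and cover them with AIM-V. On the day of thawing, harvest and centrifuge that medium and suspend the leukemia cells directly in it. Dispense 2 µL containing 5,000 cells into the 4 µL already in each well.

Reserve part of the vial for replicate fresh-medium wells on the same plate, and give stroma-only wells matching additions. Examine the cocultures before dosing, with images at 24 and 96 hours. Stroma-only wells cannot confirm success, because they remain intact when cocultures lift.

If only the fresh-medium cocultures detach, the remedy has worked for this sample. If both hold, expect similar survival, and potencies that agree about as closely as independent repeats. Report values from intact layers, and if the conditioned layer also breaks into holes and dense clumps, record the sample as having no reliable estimate.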